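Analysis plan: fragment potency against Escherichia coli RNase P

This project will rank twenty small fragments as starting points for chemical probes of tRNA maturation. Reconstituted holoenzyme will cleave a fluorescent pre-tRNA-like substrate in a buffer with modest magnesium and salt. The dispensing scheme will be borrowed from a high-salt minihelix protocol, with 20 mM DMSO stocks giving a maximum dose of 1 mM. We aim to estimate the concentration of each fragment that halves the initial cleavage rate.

The solvent will be chosen before any fragment is dissolved, because the proposed scheme delivers 5% DMSO and a minihelix protocol cannot vouch for that level here. In vitro, Thermotoga maritima holoenzyme retains full activity in 30% DMSO on a minihelix in high Mg²⁺ and salt, yet its limit in routine work with a pre-tRNA mimic at lower ion levels is roughly 2%. Users of other RNase P assays have met inhibition at 1%. We will measure our E. coli assay's own tolerance, since vehicle normalization would erase any solvent effect from the results.

1. Fragment-free reactions will be run in triplicate with the final substrate and buffer, containing no solvent, 5% DMSO or 10% PEG 200. The last is a candidate because it supports dose-response work in the Thermotoga mimic assay, although it has not been benchmarked there against DMSO or solvent-free rates.

2. Uncleaved substrate (U) and fully cleaved substrate (C) will be read in each condition. Fluorescence (F) will be converted to fraction cleaved as (F − U) / (C − U), so that optical effects are not counted as inhibition.

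3. Initial rates will be fitted to the early linear portion of each trace. Analysis will proceed only if cleavage is clear without solvent.

4. Retained activity will be calculated as the mean rate with solvent divided by the mean rate without it, and reported with the replicate spread. A reproducible decrease will be recorded as solvent inhibition, with no mechanism assigned.

5. If 5% DMSO preserves activity, the original scheme will stand. If it does not, fragments will be dissolved in PEG 200 and assayed at 10% PEG 200, provided they are soluble and activity holds. Failing that, DMSO will be titrated to a harmless level and the stocks concentrated accordingly.

Potencies will then be fitted against matched controls in the selected solvent, and every plate will also carry solvent-free wells.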